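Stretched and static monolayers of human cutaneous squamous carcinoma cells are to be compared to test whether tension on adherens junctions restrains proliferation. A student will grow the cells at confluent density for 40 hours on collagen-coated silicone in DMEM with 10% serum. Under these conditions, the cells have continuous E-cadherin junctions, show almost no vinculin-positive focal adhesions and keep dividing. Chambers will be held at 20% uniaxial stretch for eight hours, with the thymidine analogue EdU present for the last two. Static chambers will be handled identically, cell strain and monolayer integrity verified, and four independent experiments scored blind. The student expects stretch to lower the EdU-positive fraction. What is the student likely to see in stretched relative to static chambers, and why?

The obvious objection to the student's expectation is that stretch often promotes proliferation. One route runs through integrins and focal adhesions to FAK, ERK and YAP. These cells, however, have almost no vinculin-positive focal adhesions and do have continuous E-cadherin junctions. The issue is whether that appearance predicts their signalling once the substrate moves. It need not, because strain enters the monolayer through its contacts with collagen, and vinculin staining does not measure kinase activity. A stimulus from the matrix could thus accompany any inhibition from the junctions.

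The relative strength of the two is an empirical matter that no argument from this design could supply. Experimental evidence from cells of this kind indicates that stretch can activate FAK despite the scarcity of visible adhesions, leaving DNA synthesis about unchanged, whereas stretch under FAK inhibition reduces it. Masking of junctional restraint is the proposed cause. It has only modest support and is partly disputed, so the student should verify it in this line.

The likeliest observation is therefore a similar EdU-positive fraction in stretched and static chambers, a result that cannot distinguish an absent brake from a hidden one. The comparison should be run with and without a FAK inhibitor, applied ahead of stretch and maintained for all eight hours at a dose that preserves attachment and measurable proliferation. An α-catenin knockdown under that same treatment would then show whether any reduction that emerges depends on adherens junctions.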